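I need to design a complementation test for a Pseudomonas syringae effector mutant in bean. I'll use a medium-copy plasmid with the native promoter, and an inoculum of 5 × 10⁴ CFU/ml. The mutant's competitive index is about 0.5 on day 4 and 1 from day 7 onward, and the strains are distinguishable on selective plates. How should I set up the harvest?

My instinct is to score the repair as soon as the fault shows, and early scoring can miss a capacity that develops slowly. Aged rat brain slices, for instance, seem poor at weakening synapses until given a few more hours after cutting. Plasmid rescue in bean can similarly take until day 14.

But waiting only reveals rescue if there is still a defect to correct. This mutant has caught up by day 7. After that, an index of 1 would be expected with a working gene or a useless one, so later plants couldn't distinguish them.

I'll harvest on day 4, as usual. Mutant, empty-vector and complemented strains will each face wild type at 1:1, with three replicates in each of three experiments. I'll compare log indices and report whether rescue is detectable while the defect exists.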